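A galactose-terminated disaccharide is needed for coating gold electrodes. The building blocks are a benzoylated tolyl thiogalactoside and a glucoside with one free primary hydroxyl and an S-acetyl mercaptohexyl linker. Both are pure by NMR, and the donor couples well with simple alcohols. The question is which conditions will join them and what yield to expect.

The isolated yield reflects where the promoter reacts. It is chosen to attack sulfur, and a premixed flask offers two targets: the donor's anomeric sulfur and the linker's thioester. Distance from the hydroxyl does not shield the second. Premixing can therefore give almost no product with either NIS/TfOH or p-toluenesulfenyl chloride (p-TolSCl)/AgOTf.

It follows that the acceptor should meet no unspent thiophile. If activation is complete and one-to-one, leftover p-TolSCl equals moles added minus moles of donor. Setting that to zero gives the method: use exactly one equivalent, and let it react first.

Cool the donor in dry dichloromethane over sieves to −78 °C. Add 3 equivalents of AgOTf, then 1.0 of p-TolSCl. Once TLC shows no donor, introduce 0.9 equivalent of acceptor, warm to −20 °C over an hour, and quench with diisopropylethylamine when it is consumed. Roughly 70% is attainable, provided the activated donor survives the wait.

Attack on the thioester is an inference from limited evidence, so budget for 50% until a pilot gives your own isolated yield.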